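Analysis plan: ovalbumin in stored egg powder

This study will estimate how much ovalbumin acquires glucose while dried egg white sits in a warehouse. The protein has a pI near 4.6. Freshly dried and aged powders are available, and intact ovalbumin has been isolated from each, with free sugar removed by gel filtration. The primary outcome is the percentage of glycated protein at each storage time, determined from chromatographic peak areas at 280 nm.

Conventional boronate chromatography loads in 250 mM ammonium acetate, sometimes with magnesium, which can retain unglycated acidic protein and inflate this outcome. We will therefore omit magnesium and test concentrations around 100 mM at pH 8.6 on fresh and aged material. Salt will be reduced until fresh-powder binding stops falling or repeatability suffers. Elution will use 400 mM sorbitol, increased if more releases additional protein. We will report retained area as a percentage of total area, alongside the fresh value. Because these conditions derive from a single enzyme, intact masses will verify each fraction's identity.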